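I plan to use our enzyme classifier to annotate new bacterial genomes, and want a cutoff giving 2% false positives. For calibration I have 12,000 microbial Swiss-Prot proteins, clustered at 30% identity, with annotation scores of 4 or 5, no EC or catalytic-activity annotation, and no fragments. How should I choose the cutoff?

Your calibration proteins qualify through blank fields. Wherever "unrecorded" stands in for "absent", real positives slip in, and they tend to crowd the high-scoring tail where thresholds are set. Hidden enzymes could thus use up your 2% allowance, push the cutoff too high and cost you real enzymes in every genome.

Even a richly annotated entry can lack both fields and be an enzyme, so grade all 12,000 before viewing their scores. Use names, families, Gene Ontology terms and cautions, checking first for inhibitors, pseudoenzymes and noncatalytic subunits. Separate explicit enzymes, likely enzymes, uncertain cases and nonenzymes with a recognized noncatalytic role, then compare predictions across the four. Take the 98th percentile of the nonenzymes' scores as a provisional cutoff. Because they may be easy cases, recalculate it with the uncertain group included, and report both.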